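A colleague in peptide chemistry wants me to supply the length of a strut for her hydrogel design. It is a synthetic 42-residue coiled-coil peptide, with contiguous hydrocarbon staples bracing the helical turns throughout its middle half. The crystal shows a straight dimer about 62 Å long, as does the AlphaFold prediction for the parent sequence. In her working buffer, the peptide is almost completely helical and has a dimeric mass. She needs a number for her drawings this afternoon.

Data like these come from three different processes. A crystal captures a packing that suits the lattice, AlphaFold proposes a likely packing from sequence, and a mass measurement counts the chains travelling together. None directly measures the length in buffer. That matters when a helix can open near its centre and turn back on itself, allowing two chains to form a squat four-helix bundle of unchanged mass. For such a peptide, I would want a length and cross-sectional radius from solution X-ray scattering.

Could her chains make that turn? The staples hold the whole middle half in helical geometry, exactly where a hairpin would need its loop. Only the ends are free, and a little fraying there cannot halve the strut. The route to the compact form is covalently blocked, so I have no reason to request beam time.

I'll take the dimension from the coordinates as usual. Multiplying 42 residues by 1.5 Å gives 63 Å, which agrees. I'm telling her to draw each strut about 6 nm long.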